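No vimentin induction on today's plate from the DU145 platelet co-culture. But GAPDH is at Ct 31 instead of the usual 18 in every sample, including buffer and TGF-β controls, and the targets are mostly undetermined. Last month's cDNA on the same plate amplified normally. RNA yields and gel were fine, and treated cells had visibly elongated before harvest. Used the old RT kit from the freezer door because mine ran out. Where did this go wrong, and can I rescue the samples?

The reverse transcription almost certainly failed, probably from dead enzyme in that old kit. Last month's cDNA clears the qPCR, and losing 13 GAPDH cycles means about 8,000-fold less template, so this plate says nothing about vimentin. Your remaining RNA should rescue the experiment.

1. Repeat the RT with a fresh or borrowed kit on two samples and an RNA that worked before, using 500 ng each and a no-RT control. Check that primers go in, since some kits supply them separately.
2. If GAPDH returns to about 18, remake all the cDNA together.
3. If only the older RNA works, suspect inhibitor carryover, and column-clean or reprecipitate yours.

Keep the RNA at −80°C meanwhile. The elongation is encouraging, so I wouldn't repeat the co-culture yet.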